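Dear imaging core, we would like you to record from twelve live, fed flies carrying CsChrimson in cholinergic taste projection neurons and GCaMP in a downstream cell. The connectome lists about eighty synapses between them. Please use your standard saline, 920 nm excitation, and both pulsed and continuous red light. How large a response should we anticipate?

Thank you for the details. You are predicting a whole cell's behaviour from a count of just one set of its inputs. Such a count omits everything working against those inputs, which can shrink their effect to nothing. Your eighty synapses will be operating amid the brain's ongoing inhibition, so we can't promise any size, and a blank recording could lead you to abandon a sound pathway.

Well-supported fly connections can remain invisible under several light patterns until inhibition is blocked. If yours is silent, we propose a 15-minute bath in picrotoxin (150 µM, also testing 300 µM) plus CGP54626 (50 µM), then the same stimulation in that bath while we image dendrites at the contact. Please also send twelve siblings lacking the CsChrimson driver. We'll drug them identically, to distinguish responses timed to the light from the spontaneous activity that this treatment releases.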